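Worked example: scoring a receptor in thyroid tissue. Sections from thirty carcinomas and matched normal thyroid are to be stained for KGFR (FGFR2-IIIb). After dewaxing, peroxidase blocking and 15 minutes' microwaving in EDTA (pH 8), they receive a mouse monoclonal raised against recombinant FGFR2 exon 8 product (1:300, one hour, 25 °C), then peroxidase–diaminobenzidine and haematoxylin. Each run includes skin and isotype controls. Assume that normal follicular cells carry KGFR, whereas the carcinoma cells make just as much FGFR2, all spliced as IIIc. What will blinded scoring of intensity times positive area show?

The carcinomas still make FGFR2, so the result depends on which part of the protein the antibody sees. IIIb and IIIc share most of their sequence, but differ in the second half of the third immunoglobulin-like domain. In the usual numbering, exon 8 encodes the IIIb version and exon 9 the IIIc version. A cell splicing entirely to IIIc therefore discards the sequence used as the immunogen before any protein is made.

Could the antibody bind IIIc anyway? The alternative segments are related, and microwaving exposes linear epitopes, so a shared stretch is conceivable. To erase the contrast, though, this monoclonal would have to bind IIIc nearly as well as IIIb. The segments differ substantially, making that unlikely, and weak cross-reactivity would add only a faint tint. Skin and isotype controls do not test this directly, but nothing here points to it. A pellet of IIIc-only cells would document it if needed.

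Further along, brown product could form without any receptor. Thyroid has endogenous peroxidase activity and can contain enough biotin to matter after heat retrieval. You block the former, and the latter matters only with avidin–biotin detection. Either would have to rival the specific staining to obscure the difference, and would then be obvious on the thyroid isotype sections. The skin control, meanwhile, confirms that the epitope survives processing and retrieval.

On your assumptions, blinded scoring should show clear staining of normal follicular cells and much lower scores, near isotype background, in the carcinoma cells of the matched pairs. Entrapped normal follicles may remain positive and should be left out of the tumour score. The drop would correctly report loss of KGFR through the splice switch, even though total FGFR2 is unchanged.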